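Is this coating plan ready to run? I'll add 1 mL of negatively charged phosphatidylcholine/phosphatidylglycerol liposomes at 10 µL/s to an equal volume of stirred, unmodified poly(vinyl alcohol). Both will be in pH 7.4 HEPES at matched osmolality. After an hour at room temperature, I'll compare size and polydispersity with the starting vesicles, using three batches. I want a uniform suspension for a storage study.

Best answer. Osmotic stress is the first thing many would query, but your solutions are matched. The 100-second feed also catches the eye, because it mixes coated vesicles with fresh ones. With an oppositely charged polymer, that probably lets early, charge-reversed vesicles grab later arrivals, and a whole range of slow feeds can aggregate equally. Those systems call for a trial of near-instant addition.

The attraction depends on the coat reversing the charge, however, and poly(vinyl alcohol) is uncharged. It may bring the measured zeta potential closer to zero, but it cannot make your vesicles positive. The first and last to enter will never have opposite signs.

Go ahead at 10 µL/s, incubate for the hour, and size your three batches against the starting stock as planned.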